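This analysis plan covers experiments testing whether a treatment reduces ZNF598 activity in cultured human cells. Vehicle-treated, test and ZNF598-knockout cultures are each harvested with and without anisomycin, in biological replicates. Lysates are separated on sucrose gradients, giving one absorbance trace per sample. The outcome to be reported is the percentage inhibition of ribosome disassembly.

Anisomycin makes ribosomes collide, and ZNF598-dependent disassembly then moves material from polysomes into both 60S and 80S. Halfmers, which are mRNAs carrying ribosomes plus an extra 40S subunit, also appear. They still form in knockout cells, so scoring them as splitting products would understate inhibition. We will report them separately.

1. We will integrate polysomes, 60S and 80S as fractions of total ribosomal absorbance, separating halfmer shoulders consistently.
2. For each, Δ will be the anisomycin-treated fraction minus its matched unstressed fraction.
3. Percentage inhibition will be 100 × (Δvehicle − Δtest)/(Δvehicle − Δknockout), using the measured knockout response.
4. We will average the measurements whose controls separate clearly beyond noise, taking uncertainty from biological replicates.

Inhibition should leave polysomes higher, 60S lower and 80S lower than in stressed vehicle cells. Shifted unstressed profiles will prompt harringtonine runoff with puromycin labelling, because altered translation can change the response. These directions rest on one cell line and the composite score is unvalidated, so we will first confirm that our controls separate as expected.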